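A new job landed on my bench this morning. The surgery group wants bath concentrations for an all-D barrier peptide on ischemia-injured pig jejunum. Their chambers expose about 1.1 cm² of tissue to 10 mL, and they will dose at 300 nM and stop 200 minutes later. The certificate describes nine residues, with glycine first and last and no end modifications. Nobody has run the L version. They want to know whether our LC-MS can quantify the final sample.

My instinct is to expect nearly 300 nM, but those end glycines have no D form. Brush-border enzymes can still remove them, whatever the configuration next door. I would normally allow about twice the L half-life. Without one, I will use 80 minutes as a placeholder.

The fraction left is then 2^(−200/80), about 18%, or 53 nM. Trying 40 and 160 minutes gives roughly 9 and 126 nM. I need standards from 3 to 400 nM, and with our fivefold quench dilution I must be able to quantify 0.6 nM in the vial.

I will acquire all three obvious products, lacking the first glycine, the last or both. Even L data would not tell me which to pick, since the favored product can switch.

I won't promise these numbers, because the basis is slim and other groups' results vary. I will request a trial chamber sampled at 0, 20, 40, 80, 120 and 160 minutes. If ln(concentration) falls linearly, −0.693/slope gives our own half-life. I also want to see fragments growing before I blame enzymes over uptake or adsorption.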